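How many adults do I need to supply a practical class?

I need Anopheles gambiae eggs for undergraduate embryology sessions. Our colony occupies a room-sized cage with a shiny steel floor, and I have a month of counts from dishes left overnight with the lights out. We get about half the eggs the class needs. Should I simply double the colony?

Overnight dish totals can understate laying in cages like yours, because in darkness females often drop their eggs on shiny flooring. Try recovering those before rearing more adults. Set the dish next to where the mosquitoes shelter, and leave a weak lamp directed at it throughout the dark period, with minimal glare on the steel. Check that it stays on when the room lights go off. Nobody has established the size of the gain, so alternate lit and unlit collections, inspect the floor and then recalculate your colony size.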